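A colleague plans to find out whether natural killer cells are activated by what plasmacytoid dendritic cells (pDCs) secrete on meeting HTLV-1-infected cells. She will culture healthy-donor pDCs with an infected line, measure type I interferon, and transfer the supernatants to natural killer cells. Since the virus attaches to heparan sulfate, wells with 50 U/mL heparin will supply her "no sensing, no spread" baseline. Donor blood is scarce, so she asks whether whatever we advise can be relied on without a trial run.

The usual approach is to let an attachment competitor define the negative baseline, but here that baseline would contain more interferon than the untreated sample. At this dose, heparin increases both interferon and pDC contacts with infected cells, while transmission to reporter T cells does not detectably change. She could end up reading the natural killer comparison backwards.

She should first check whether her reason for choosing heparin comes from free virus or infected cells, and when the reagent was added. Then she should qualify the baseline as follows.

1. Culture 20,000 pDCs with 20,000 infected cells, without heparin and across heparin doses. Collect supernatant at 20–24 hours and compare interferon within each donor.
2. Measure transmission to reporter T cells in parallel. Put the envelope's receptor-binding domain (RBD) in both assays as the inhibition control.
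3. Give pDCs a TLR7 agonist with and without heparin. A shifted response suggests a direct effect on pDCs.
4. Count contacts in separate low-adherence wells, using 100,000 fluorescent infected cells and 40,000 pDCs. After 4–5 hours, fix, stain for CD123 and acquire by imaging flow cytometry. Divide conjugates by conjugates plus single cells, comparing within one line.

A condition blocks sensing only if interferon falls while the agonist response holds. It blocks spread only if transmission itself falls. Any outcome that stays level or rises while RBD lowers it is not blocked at that dose.

Without a trial run, she can rely on those rules, on RBD being an inhibitor, and on rejecting 50 U/mL heparin as an assumed block. She cannot rely on another heparin dose, or on seeing the same rise with her cells, since the increase apparently rests on one infected line. Those need the comparison above. She should build her baseline on RBD and measure how much interferon remains before transferring any supernatant.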